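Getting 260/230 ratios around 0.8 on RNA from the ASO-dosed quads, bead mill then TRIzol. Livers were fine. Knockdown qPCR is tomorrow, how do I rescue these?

Reprecipitate them today and you should be fine for tomorrow. The likeliest cause is guanidinium carryover, which shows more in muscle because the RNA yield is much lower than from liver. The ASO is unlikely to be responsible.

Look at the spectra first. A peak at 260 nm with high absorbance around 230 suggests salt, which often leaves qPCR unaffected. A peak shifted towards 270 suggests phenol, which inflates the concentration and can inhibit RT. Below about 20 ng/µL, the ratio itself is unreliable.

Keep a few microlitres of each sample back, then treat all the quads alike, including controls:

1. Bring each to 100 µL with RNase-free water. If you suspect phenol, extract once with an equal volume of chloroform and keep the upper phase.
2. Add 10 µL of 3 M sodium acetate pH 5.2, 1 µL of GlycoBlue or glycogen, and 300 µL of ethanol.
3. Leave at -20 °C for an hour, then spin at 12,000 g or more for 20 minutes at 4 °C.
4. Wash twice with 1 mL of 75% ethanol, dislodging the pellet each time.
5. Spin again briefly and remove the last droplets with a fine tip, since they carry the salt.
6. Air dry for about five minutes, dissolve in 20 to 30 µL of water and requantify.

A silica cleanup column is a good alternative if you have one, and takes about 15 minutes. Include an extra ethanol buffer wash and a dry spin.

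If the ratios stay low, let an inhibition test decide. Reverse transcribe a couple of the worst samples at your normal input and at one fifth of it. A shift of about 2.3 cycles for both target and reference means you can go ahead. If the shift is clearly smaller, use the lower input throughout.

Next time, use no more than 50 mg of muscle per mL of TRIzol and spin out the debris before adding chloroform.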